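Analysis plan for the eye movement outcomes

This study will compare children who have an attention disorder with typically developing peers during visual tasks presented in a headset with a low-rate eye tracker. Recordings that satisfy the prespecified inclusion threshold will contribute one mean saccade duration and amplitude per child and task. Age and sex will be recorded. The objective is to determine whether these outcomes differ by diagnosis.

For each task, we will fit `outcome ~ diagnosis + age + sex`, then refit with each child's percentage of invalid samples as a continuous covariate. An inclusion threshold is insufficient, because brief gaps truncate saccades and can bias comparisons even when most recordings lose under 1%. The covariate will remain even if symptoms cause the loss, since that pathway can reflect mismeasurement. We will verify that loss overlaps between groups and present both diagnosis estimates and the loss slope with confidence intervals. Only differences that persist will be termed robust; others will be reported as inseparable from tracking quality.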